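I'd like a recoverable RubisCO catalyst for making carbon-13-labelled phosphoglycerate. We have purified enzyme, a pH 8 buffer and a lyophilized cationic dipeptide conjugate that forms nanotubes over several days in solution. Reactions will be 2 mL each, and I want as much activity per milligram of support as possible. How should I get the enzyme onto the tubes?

Your support builds itself from small molecules, so the enzyme could meet either the parts or the product. A protein that tolerates a finished material may be harmed by its loose components, which expose surfaces that assembly buries.

RubisCO is such a case. These conjugates inhibit it as monomers, by an unresolved mechanism, yet barely affect it as isolated tubes. Mix powder and enzyme together, and expect a tenth or less of the attainable activity. Old powder may do better, having partly assembled in storage, but not dependably.

Make the tubes first. Dissolve the peptide at 10–20 mM, sonicate briefly and leave it for three days at room temperature. Spin at about 400,000 g for an hour at 4 °C, discard the monomer-containing supernatant and resuspend in fresh buffer. Only then add RubisCO, up to 1 mg/mL for 0.8 mg/mL of tubes. After 16–20 hours at 4 °C, pellet and resuspend your catalyst.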